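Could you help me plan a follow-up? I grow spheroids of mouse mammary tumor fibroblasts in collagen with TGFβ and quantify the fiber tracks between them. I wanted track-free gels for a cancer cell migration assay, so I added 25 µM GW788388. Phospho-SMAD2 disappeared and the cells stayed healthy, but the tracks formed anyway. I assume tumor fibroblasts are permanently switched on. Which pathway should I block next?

Try less GW788388 first. In human dermal fibroblasts, it suppresses remodeling at low micromolar doses but loses that effect above roughly 10 µM without toxicity. LY2109761 behaves similarly, and at 20 µM drives remodeling by itself through MEK–ERK while SMAD stays off. That mechanism is untested for your compound, and your cells may have a different range.

1. Set up 0.25, 0.74, 2.2, 6.7 and 20 µM, plus your present dose, with equal DMSO up to 0.2%. Add TGFβ 90 minutes later.

2. Duplicate the series without TGFβ. Tracks stronger than with vehicle mean the drug is promoting them.

3. Confirm that TGFβ alone (T) exceeds vehicle (C). Then plot (T − D)/(T − C), where D is drug plus TGFβ, and look for inhibition falling at the top.

4. Take forward the lowest dose that suppresses tracks and SMAD without increasing death or phospho-ERK relative to total ERK.

Jumping straight to a MEK inhibitor would not settle the cause, since it can block remodeling driven by either TGFβ or drug.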